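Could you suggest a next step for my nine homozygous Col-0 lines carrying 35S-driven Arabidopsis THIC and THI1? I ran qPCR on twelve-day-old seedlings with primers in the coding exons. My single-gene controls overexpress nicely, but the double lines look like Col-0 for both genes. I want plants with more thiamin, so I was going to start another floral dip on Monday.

Hold off, because those lines could already contain over ten times the normal free thiamin. Your primers also count native transcripts, which apparently decline as the pathway strengthens. That includes THI1, although it lacks THIC's riboswitch.

For each gene, amplify a transcribed region found only in your construct, confirming that Col-0 is negative. Using the same plates, measure thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS, and choose lines on those results. The native decline is only inferred, but primers for a native-only untranslated region will test it.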